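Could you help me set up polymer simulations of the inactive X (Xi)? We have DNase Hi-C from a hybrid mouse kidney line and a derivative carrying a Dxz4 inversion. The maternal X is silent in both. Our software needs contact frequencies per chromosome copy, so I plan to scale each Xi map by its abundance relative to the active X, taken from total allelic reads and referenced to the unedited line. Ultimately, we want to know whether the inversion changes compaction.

Change the scaling first. Within-chromosome contacts inflate apparent Xi abundance, and an inversion can increase that inflation, so referencing the unedited line may leave a false gain of around a tenth. You would then scale away part of the signal you want to model.

1. For copy number, use only contacts between different chromosomes, excluding those between X homologs. Deduplicate, and require MAPQ 30 or higher on both sides.
2. Call each end's allele from the variants it covers itself.
3. In each library, drop autosomes with aberrant allelic balance and compute (maternal X/paternal X) ÷ (summed maternal autosomes/summed paternal autosomes).
4. If that value sits within the range of similarly normalized autosomes, apply no copy correction. Otherwise, confirm the imbalance in genomic DNA and scale accordingly.
5. Return to the within-X contacts to fit your models.

Compaction could also influence interchromosomal counts, and a ratio gives no absolute number, so count X chromosomes by X-paint FISH before committing to long simulations.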